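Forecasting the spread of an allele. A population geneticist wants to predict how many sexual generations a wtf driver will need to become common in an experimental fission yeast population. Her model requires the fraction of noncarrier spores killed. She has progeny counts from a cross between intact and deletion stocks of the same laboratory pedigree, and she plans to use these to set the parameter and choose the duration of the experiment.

The forecast depends on what those parents carried. Gene conversion during past crosses can turn a paralog into an antidote, so the counts may understate killing and predict spread that is too slow. Before fitting, sequence the closest paralogs completely in both parents and the population's founders, using unique flanking primers and starting with antidote-only genes. Look for segments copied from the driver, and test suspects by crossing with and without them. Calculate killing as k = 2 − 1/T only from suppressor-free transmission T, and model separately any suppressor the founders carry.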